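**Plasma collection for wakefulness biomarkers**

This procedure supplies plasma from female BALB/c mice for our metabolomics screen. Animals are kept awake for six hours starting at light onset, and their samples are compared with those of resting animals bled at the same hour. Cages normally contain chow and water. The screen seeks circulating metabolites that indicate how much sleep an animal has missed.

1. First measure intake, minus spillage, and weight change against two time-matched baseline days. Mice can lose about 5% despite chow, confounding metabolite readings. Laboratories differ, so check this strain.
2. If weight falls, add fasted mice allowed to sleep, or supplement deprived mice alongside diet-matched sleepers, because pair-feeding alone misses the deficit. Verify that fasting matches the loss or supplementation prevents it.
3. If intake rises, match it or withhold food from both groups, because meals alter plasma. Intake may stay level or more than double, and extra eating does not exclude a deficit.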